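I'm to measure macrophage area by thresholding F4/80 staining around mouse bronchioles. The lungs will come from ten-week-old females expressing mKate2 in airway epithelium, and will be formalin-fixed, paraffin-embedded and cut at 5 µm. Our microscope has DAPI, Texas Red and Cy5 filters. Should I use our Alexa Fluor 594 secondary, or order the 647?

Choosing freely assumes that processing wipes out a signal already in the tissue. But detection needs only one durable feature, which can outlast the cell. Tuberculosis bacteria stained with viability dyes still read as live after formaldehyde fixation.

My leftover signal would be the reporter. It emits near 633 nm and the 594 dye near 617 nm, so Texas Red filters collect both. I'd be scoring epithelium as macrophages and overstating their area.

mKate2 can indeed stay fluorescent through formalin, paraffin and dewaxing, with no antibody or retrieval, so I'll order the 647 and excite near 640 nm. First I'll mount reporter-positive and reporter-negative sections with DAPI alone and image every channel at matched exposures. The reporter-only section must give almost no Cy5 area at my threshold.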